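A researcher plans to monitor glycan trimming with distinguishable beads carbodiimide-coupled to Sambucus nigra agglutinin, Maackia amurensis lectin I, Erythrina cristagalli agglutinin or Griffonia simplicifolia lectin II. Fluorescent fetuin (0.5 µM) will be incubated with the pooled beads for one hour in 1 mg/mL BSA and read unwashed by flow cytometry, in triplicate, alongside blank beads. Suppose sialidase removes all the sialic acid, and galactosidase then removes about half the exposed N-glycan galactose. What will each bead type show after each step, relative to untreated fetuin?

The fluorescence travels with the fetuin protein, so each bead reports how much protein its lectin captures. Fetuin's N-glycan antennae mostly end in α2,6- or α2,3-linked sialic acid, over galactose and then GlcNAc. Sialidase exposes the galactose, and removing half of that leaves a mixture of galactose and GlcNAc ends, often on the same molecule. Released sugars remain unless cleaned away, but at micromolar levels they compete negligibly. Unbound fetuin adds a background that the blank beads measure.

Cross-recognition could assign signal to the wrong sugar. Sambucus lectin (SNA) strongly prefers α2,6-sialylated galactose, Erythrina lectin (ECA) needs uncapped galactose, and Griffonia lectin II (GSL-II) needs terminal GlcNAc. Maackia lectin I (MAL-I) prefers α2,3-sialylated Galβ1,4GlcNAc but can bind the uncapped structure more weakly. This may leave some MAL-I signal after complete desialylation, but secondary binding would have to rival the preferred binding to scramble the overall pattern, which is unlikely.

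Capture is also not proportional to sugar count. A half-trimmed molecule still carries roughly four N-glycan galactoses and may bind ECA well, while losing multivalent contacts works in the other direction. This affects the size of the change more than its direction. At ordinary bead numbers, 0.5 µM fetuin is in large excess, so the pooled beads should not deprive one another.

Untreated fetuin should therefore give strong SNA, a positive but probably weaker MAL-I signal, low ECA and background GSL-II. After sialidase, SNA and MAL-I should fall towards blank, ECA should rise sharply, and GSL-II should be unchanged. After galactosidase, SNA and MAL-I should stay low, ECA should fall from its peak, though not necessarily by half, while remaining above untreated fetuin, and GSL-II should rise clearly above its starting level.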